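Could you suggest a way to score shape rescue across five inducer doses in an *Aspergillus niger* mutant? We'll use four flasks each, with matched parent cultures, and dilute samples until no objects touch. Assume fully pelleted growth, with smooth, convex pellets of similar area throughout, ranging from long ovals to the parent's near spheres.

The usual worry is that overlapping material gets counted as one pellet, but your dilution takes care of that.

The obvious choice, morphology number, merges two properties, and merging can bury a response when the parts behave differently. In mouse cortex, for instance, some neurons add their responses to light and touch while others, for unknown reasons, fall short, so one average misdescribes both. With pellets, the trouble comes when patchy hyphal regrowth roughens the edge, lowering solidity just as aspect ratio improves and leaving the score unmoved.

That requires solidity to change. Your outlines are convex at every dose, so it stays near one, and the score simply follows elongation.

Go ahead with morphology number. Calculate it for each pellet, average within flasks, and rank doses by their gap from the matched parent, using the four flasks to estimate intervals.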